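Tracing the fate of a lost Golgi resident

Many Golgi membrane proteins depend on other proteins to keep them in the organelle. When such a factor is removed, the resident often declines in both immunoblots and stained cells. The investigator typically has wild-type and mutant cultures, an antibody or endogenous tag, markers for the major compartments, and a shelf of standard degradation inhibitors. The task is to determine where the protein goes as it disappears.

The place where a protein accumulates under a drug need not be the place where it is normally destroyed. Bafilomycin A1 inhibits a pump that acidifies the Golgi and endosomes as well as lysosomes. After long treatment, most rescued protein may lie in the Golgi, even if it would otherwise have reached lysosomes. Recovery on a blot is equally ambiguous, because preventing either arrival or proteolysis preserves protein.

The central experiment therefore examines lysosomes from cells that have received no bafilomycin.

1. Grow two sets of wild-type and mutant cells. Supply dextran-coated magnetite for 24 hours, followed by a 24-hour chase. Leave one set untreated, and expose the other to E64d, leupeptin and pepstatin A for the final 24 hours.

2. Break the cells without detergent and pass the postnuclear supernatant through a magnetic column. Assess the captured lysosomes for Golgi and endoplasmic reticulum contamination.

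3. Blot lysates and lysosomes, retaining the low-molecular-weight region and taking long exposures. A cytosolic tail tag can reveal membrane stubs that survive luminal digestion.

4. Divide precursor, mature and fragment signals by a lysosomal membrane marker, and compare genotypes. Wild-type lysosomes may contain some protein, so look for an increase accompanied by fragments. Above all, compare the two sets, since rapid digestion can leave mutant lysosomes with less protein than controls until proteases are inhibited.

5. Stain both sets alongside a lysosomal marker, using target-null cells to define background. Antibody artifacts can resemble Golgi dots, and digested epitopes give no signal.

6. In separate bafilomycin-treated cultures, ask whether fragments diminish. Interpret this alongside Golgi and lysosomal staining, each divided by whole-cell signal.

7. If the protein is normally cleaved, inhibit its processing protease and repeat the isolation to learn whether delivery requires cleavage.

Negative results remain inconclusive because protease inhibitors do not reveal cargo in every line. The exit block itself is inferred from localization and varies in strength, so it should be checked for each cargo, cell line and treatment time.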